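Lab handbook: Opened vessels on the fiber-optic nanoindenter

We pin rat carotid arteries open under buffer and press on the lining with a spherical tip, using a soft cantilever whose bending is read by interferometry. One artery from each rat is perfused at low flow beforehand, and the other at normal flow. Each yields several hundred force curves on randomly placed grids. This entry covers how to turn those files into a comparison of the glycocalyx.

These curves arise as the tip lands on a patchwork of coated and bare cells. Bare cells often stiffen with depth, which a brush model reads as a short coat on a stiff cell, whatever the instrument. Averaging everything therefore disguises lost coverage as thinning.

1. Keep curves without a modulus plateau, because they may be bare sites.
2. Fit Hertz moduli near contact and near peak load. Using separation h from the deep fit and tip radius R, fit F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9. Length L and density N are provisional, since bare sites return them too.
3. Fit a two-component Gaussian mixture to log deep modulus and log L. This is the essential step, because only the long, soft cluster is covered.
4. Check that the clusters are distinct and map as patches, since the algorithm always returns two.
5. Report each artery's covered fraction and, separately, its geometric mean covered-site length, because they can change independently. Use deep moduli for covered cells and shallow moduli for bare ones.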